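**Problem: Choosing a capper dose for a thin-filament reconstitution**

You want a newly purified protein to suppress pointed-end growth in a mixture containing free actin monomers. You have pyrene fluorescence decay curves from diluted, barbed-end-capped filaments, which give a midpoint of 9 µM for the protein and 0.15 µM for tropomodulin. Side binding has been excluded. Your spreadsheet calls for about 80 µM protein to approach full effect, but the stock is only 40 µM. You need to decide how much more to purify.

**Cause:** These decay curves arise as subunits leave shrinking pointed ends, so their midpoint measures protection against loss. Your dose depends on blocking addition, which can take roughly a hundredfold less protein, or less still. Excluding side binding does not turn 9 µM into an affinity, and your protein could match tropomodulin against growth.

**Remedy:**

1. Measure elongation before purifying more. Incubate the protein with seeds made from 0.8 µM F-actin and 8 nM capping protein. Add 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer and fit the initial slope.
2. Above all, start at low nanomolar concentrations and continue until you bracket the midpoint. Doses clustered around 9 µM could all be saturating.
3. Keep a separate depolymerization series. To repeat yours, polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with your protein, dilute below about 0.6 µM actin, and fit a single exponential. Titrate tropomodulin in both assays.
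4. Divide each rate by its own assay's untreated control. Fit r = 1 − A·c/(K + c), where r is relative rate, c is concentration, A is maximal fractional inhibition, and K is the midpoint.
5. Confirm by single-filament microscopy that barbed-end growth is unchanged, and test monomer binding by sedimentation velocity. Check higher doses for nucleation, which can mask inhibition.
6. Record the elongation K as an apparent dissociation constant and the depolymerization K as a half-maximal inhibitory concentration. True affinity requires direct binding measurements.
7. Set the dose from the elongation fit. A free concentration of 9K gives 90% of maximal inhibition, so check that A is large enough for your purpose. That dose may give little protection against shrinkage.

**Caution:** Evidence for this gap is limited to one protein family in vitro. There is no conversion factor, and only the growth titration will show whether your stock is sufficient.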